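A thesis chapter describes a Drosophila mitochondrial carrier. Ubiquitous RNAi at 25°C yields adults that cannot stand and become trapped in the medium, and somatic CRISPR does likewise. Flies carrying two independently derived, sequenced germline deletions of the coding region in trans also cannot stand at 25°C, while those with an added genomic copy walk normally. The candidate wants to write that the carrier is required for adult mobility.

Start from the deletion flies, which show the same defect at the same temperature. An immobile fly can result from either gene loss or reagent toxicity, so matching RNAi and somatic CRISPR results can mislead when they are the only evidence. Here the deletion flies carry neither reagent, which removes that route. Independent alleles make a stray mutation unlikely, and restoring the gene restores walking. Gene loss is the explanation that remains. The candidate should state the requirement as planned and cite the knockdowns as support, with no further specificity crosses.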